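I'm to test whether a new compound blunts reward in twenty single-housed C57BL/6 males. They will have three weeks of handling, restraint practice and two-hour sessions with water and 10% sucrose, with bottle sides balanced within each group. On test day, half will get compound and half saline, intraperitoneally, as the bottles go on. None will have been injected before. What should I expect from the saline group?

The obvious worry is a favourite side of the cage, but the balanced bottle positions take care of that.

What bothers me more is that my outcome is a fraction, measured just after a new experience. If that experience adds to the bottom of the fraction, the result falls whatever the top does. Immunologists meet this when they divide a displayed protein fragment by the total of its carrier molecule. Degrading the source protein can raise both, probably by supplying more fragments, so the ratio understates the change.

My denominator includes water, and it happens that a first injection makes even well-handled males drink more of it, probably through stress. I should expect roughly half a millilitre extra with little change in sucrose. Against 2 mL of sucrose, that takes preference from the high nineties to below 80%. My controls would look anhedonic, and a drug effect could be obscured.

Restraint practice won't do, then. I'll record four uninjected sessions, then inject saline before every session, on consecutive days, right up to the test. My working rule, though unvalidated, will be three days running with water and preference inside their uninjected ranges. Those days become the baseline. If water stays high, I'll keep habituating, however steady sucrose looks.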